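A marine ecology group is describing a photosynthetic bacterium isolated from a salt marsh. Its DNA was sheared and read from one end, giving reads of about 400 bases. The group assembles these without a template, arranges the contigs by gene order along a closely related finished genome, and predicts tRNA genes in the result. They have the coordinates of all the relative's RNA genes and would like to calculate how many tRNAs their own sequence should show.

Begin with what one read can establish. It resolves a repeat only if it reaches unique sequence on both sides. An isolated tRNA, under 100 bases long, is easily crossed. A repeated rRNA operon is not, and neither is a repetitive tandem array about a read long or longer. Adding reads changes neither length, so coverage drops out of the calculation once it is adequate.

Contigs therefore end at those loci. Any fragment representing the repeat has few neighbouring genes to anchor it, and ordering may discard it. The locus thus tends to contribute zero genes, where simple collapse would have predicted one of each kind.

Let T be the reference total, obtained with the same predictor. Let R count its tRNAs in rRNA operons, and A those in the long repetitive arrays, counting no gene twice. Then:

Expected draft count ≈ T − R − A.

For E. coli K-12, roughly half remain. The fraction elsewhere depends on gene arrangement, and a few subtracted genes survive. Check the listed loci against actual contig ends, then centre the expectation on the median of trusted assemblies processed identically.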